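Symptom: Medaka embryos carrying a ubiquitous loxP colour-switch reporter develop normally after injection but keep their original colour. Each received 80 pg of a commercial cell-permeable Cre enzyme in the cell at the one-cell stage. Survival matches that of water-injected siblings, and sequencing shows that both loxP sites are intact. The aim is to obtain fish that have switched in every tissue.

Remedy: Increase the TAT-Cre dose to about 1 ng, which is 1 nL at 1 µg/µL. Picogram amounts work for mRNA because each molecule is translated many times, but protein gets no such resupply. In zebrafish, expect nothing visible at 100 pg, mainly mosaics at 0.5 ng, and about two thirds of carriers healthy and wholly switched at 1 ng. Toxicity becomes evident around 10 ng. These amounts are not established for medaka, so try 0.5, 1, 2 and 5 ng and choose whichever gives the most healthy, completely switched fish.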